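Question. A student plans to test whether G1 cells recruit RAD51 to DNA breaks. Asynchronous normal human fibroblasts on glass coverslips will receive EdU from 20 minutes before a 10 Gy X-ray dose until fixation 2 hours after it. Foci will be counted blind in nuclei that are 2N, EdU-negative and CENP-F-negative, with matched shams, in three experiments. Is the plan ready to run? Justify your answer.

Model answer. The cells are classified at the end of the experiment, but the claim concerns their state at the start. Whenever individuals can change class in between, they bring the effects of their earlier history into the new class.

Here, a cell irradiated in G2 or mitosis can divide into two damaged daughters. Both are 2N and lack CENP-F, and neither contains EdU, because their mother finished replication before it was added. The G2 checkpoint cannot be trusted to prevent this, even within 2 hours of 10 Gy. The G1 response will probably be overstated, and neither shams nor repeats would reveal it.

The plan therefore needs parallel cultures in which division is blocked. Give sham and irradiated cells either vehicle or 50 ng/mL nocodazole, from 1 hour before irradiation until fixation. Exclude mitotic and 4N cells, score about 200 G1 nuclei per set in each experiment, and subtract the matching sham. Confirm that irradiated S/G2 cells still form foci in the drug. A G1 response that disappears was probably inherited, while one that persists supports recruitment within G1.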